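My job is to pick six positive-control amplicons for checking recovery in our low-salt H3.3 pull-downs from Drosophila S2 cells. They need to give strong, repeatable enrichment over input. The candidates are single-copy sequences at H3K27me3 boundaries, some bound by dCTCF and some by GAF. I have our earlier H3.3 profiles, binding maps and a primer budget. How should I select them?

Repeats would be the first worry for PCR, but these candidates are all single-copy.

Choosing by peak height does make me pause, since an accumulation can mean either brisk delivery or slow removal. That matters whenever height is translated into speed. At dCTCF-bound boundaries, H3.3 peaks although metabolic labelling puts turnover below the surrounding level, possibly because those nucleosomes stay put. At GAF sites, the signals agree. My candidates may well differ in just this way.

But a recovery control only needs H3.3 to be there at harvest. A nucleosome that arrived hours ago serves as well as a newcomer, so turnover can't change my choice. I'll rank the candidates by low-salt H3.3 over input, take six consistently strong peaks whichever protein binds them, and centre the amplicons on their summits. After the ordinary primer efficiency tests, they can go into use.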